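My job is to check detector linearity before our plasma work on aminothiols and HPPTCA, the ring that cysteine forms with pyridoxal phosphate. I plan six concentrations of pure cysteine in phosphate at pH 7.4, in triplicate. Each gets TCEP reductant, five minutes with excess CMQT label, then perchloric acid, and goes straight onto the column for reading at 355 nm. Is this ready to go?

I notice that nothing removes the surplus reagent. Mixtures left with something to react can drift from their starting composition, rather as the inhibitor lomitapide loses its effect while standing with crude cell membranes, possibly because their enzymes degrade it.

In plasma that would matter. HPPTCA takes up leftover CMQT over about five hours at room temperature after acidification, probably as its ring opens, so injecting straight away misses most of it.

But such a late rise needs a reserve of sulfur that is still unlabelled. Do my tubes have one? They contain no plasma, no pyridoxal phosphate and no other aldehyde, so that ring cannot form. Free cysteine is labelled within minutes at this pH, before I add the acid. I'll inject each solution as planned and plot peak height against concentration.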